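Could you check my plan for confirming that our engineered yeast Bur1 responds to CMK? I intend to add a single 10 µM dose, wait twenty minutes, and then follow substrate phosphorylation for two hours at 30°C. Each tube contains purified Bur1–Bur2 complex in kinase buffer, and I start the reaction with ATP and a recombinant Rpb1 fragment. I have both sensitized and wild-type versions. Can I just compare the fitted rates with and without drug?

Yes, a single dose and a rate comparison are appropriate. Long measurements can mislead in growing liquid cultures, where inhibition starts fading within about one cell cycle, probably because cells make new kinase as free CMK disappears. There you would test dilute spots on 10 µM CMK agar, where arrest can last days, and either blot at 15 minutes or redose every 20–30 minutes. Your tubes hold purified enzyme, so nothing can replace the covalently inactivated molecules.

1. Preincubate each complex with CMK or matched DMSO, keeping the time identical because covalent inhibition builds with exposure.
2. Start the reactions and sample as planned, including a blank without enzyme.
3. Fit the linear portion of each time course, and divide each treated rate by that enzyme's own DMSO rate. The sensitizing mutations may reduce baseline activity.
4. Look for strong inhibition of the sensitized complex with little change in wild type.

If you later move into cells, check the duration of inhibition there, since findings on recovery differ among labs. The present experiment can go ahead.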